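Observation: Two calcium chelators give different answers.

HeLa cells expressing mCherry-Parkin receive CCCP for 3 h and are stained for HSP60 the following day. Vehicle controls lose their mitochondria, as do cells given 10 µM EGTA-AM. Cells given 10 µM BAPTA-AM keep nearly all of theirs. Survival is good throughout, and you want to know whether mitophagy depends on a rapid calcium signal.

Possible cause: BAPTA does capture calcium faster than EGTA, but at this concentration it can also impair autophagy as a whole. Either action would leave mitochondria behind, and survival cannot distinguish them.

Remedy:

1. Prepare 0, 2.5, 5 and 10 µM BAPTA-AM conditions, with and without CCCP, using your existing loading procedure.
2. Add bafilomycin A1 (200 nM, about 2 h) to half the wells in each condition.
3. Blot for LC3 and correct for loading. Subtract LC3-II without bafilomycin from LC3-II with it to obtain flux.
4. Discard any concentration that lowers flux relative to vehicle, however convincing its images. If bafilomycin adds nothing, turnover has already stalled.
5. Repeat the HSP60 assay at a passing concentration, alongside equimolar EGTA-AM.

Interpretation: Expect a weaker block. The likeliest working dose is 5 µM, though support comes from RPE1 cells and needs confirming with replicate HeLa blots. A remaining BAPTA-only effect suggests fast, local signals. Since off-target effects are still possible, follow up by silencing the mitochondrial calcium uniporter or all three IP3 receptors together.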